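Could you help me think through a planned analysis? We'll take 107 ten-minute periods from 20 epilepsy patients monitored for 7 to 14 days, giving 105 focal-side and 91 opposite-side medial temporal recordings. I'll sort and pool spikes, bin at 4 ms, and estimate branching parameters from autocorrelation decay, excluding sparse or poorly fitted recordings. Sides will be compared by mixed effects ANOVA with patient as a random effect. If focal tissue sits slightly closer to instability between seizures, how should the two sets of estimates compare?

Over 7 to 14 days of monitoring, antiseizure medication is often tapered and patients move between sleep and waking, both of which can shift network dynamics. To create or conceal a difference between sides, though, those conditions would need to be sampled unevenly. With 105 focal and 91 opposite-side recordings drawn from the same 107 periods, the sides are largely recorded together, under the same drug levels and vigilance. These changes should mainly add shared scatter, while your patient effect accounts for individual baselines. Unequal neuron counts should not impose a difference either, because subsampling changes the autocorrelation's amplitude while preserving its decay rate.

If focal tissue is slightly closer to instability, its estimates should therefore be slightly higher on average, with both sides just below 1 and considerable overlap. As an illustration, 0.98 versus 0.97 would mean decay times of roughly 200 versus 130 ms. Report the side difference with its confidence interval, since a small real shift may not reach significance in 20 patients.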